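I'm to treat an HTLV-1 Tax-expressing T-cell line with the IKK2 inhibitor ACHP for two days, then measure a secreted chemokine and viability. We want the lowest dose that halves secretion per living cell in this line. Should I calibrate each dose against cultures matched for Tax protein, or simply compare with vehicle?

All my doses act through one mechanism, and measurements with a common bias can agree without being right. Deep-sea clams can look uniformly tiny at every station, possibly because the same gear keeps missing the big ones.

My equivalent is that blocking NF-κB can destabilise Tax, so a gene may fall just because its inducer has dwindled. Genetic blocks share that weakness. Reports are mixed, and anyone claiming a pathway should check Tax protein.

But to mislead me, this needs a question about route, and mine concerns net output. Secretion halved through Tax loss is still halved. Matching Tax could even remove part of the effect I want. I'll run the dose series against vehicle, normalise to viable cells, and read off the dose.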